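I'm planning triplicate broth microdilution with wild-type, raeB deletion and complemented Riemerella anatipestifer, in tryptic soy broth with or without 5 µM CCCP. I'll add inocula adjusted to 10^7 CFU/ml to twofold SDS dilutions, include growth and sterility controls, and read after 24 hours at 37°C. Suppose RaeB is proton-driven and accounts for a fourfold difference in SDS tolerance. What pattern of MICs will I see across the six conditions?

CCCP carries protons across the cytoplasmic membrane, draining the gradient that powers a pump such as RaeB. Inhibiting the pump should therefore mimic deleting its gene, and should add little once the gene is gone.

The same gradient supports ATP synthesis, so could CCCP lower the MICs simply by poisoning the cells? It would have to impair growth substantially, and 5 µM is a low dose, at which a 24-hour turbidity endpoint should tolerate some slowing. Your design also covers this, since the SDS-free growth controls in CCCP broth show whether the cells grow normally, and general toxicity would lower the deletion strain's MIC as well. I would expect the pump effect to dominate.

Calling the untreated wild-type MIC M, the expected pattern is as follows.

| Strain | Without CCCP | With CCCP |
|---|---|---|
| Wild type | M | About M/4 |
| raeB deletion | M/4 | About M/4 |
| Complemented | About M | About M/4 |

Wild-type and complemented cells should each drop by about two dilution steps with CCCP, while the deletion strain stays essentially where it was. Partial pump inhibition could leave the first two nearer M/2, and individual replicates may differ by one well. The signature of proton-driven RaeB activity is that the fourfold gap between strains narrows or disappears in CCCP.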